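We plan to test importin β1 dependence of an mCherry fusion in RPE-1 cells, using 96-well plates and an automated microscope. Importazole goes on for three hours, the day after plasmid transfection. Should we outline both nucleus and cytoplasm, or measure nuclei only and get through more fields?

Your measurement depends on a stock that the treated cells maintain. If treatment changes the stock, the readout moves independently of the activity you care about. Inhibiting the enzyme ACAT, for example, lets its substrate cholesterol accumulate, so product formed after washout overstates recovery.

Your stock is the fusion protein. Should it shrink, darker nuclei would exaggerate the import defect, however many you counted.

Outline both. On HeLa blots, importazole can diminish transiently expressed protein within three hours, so even cytosolic signal may drop during an import block. That isn't universal across labs, and needs checking in RPE-1. Add drug and vehicle wells expressing non-nuclear mCherry fusion protein from the same promoter, and blot whole lysates of both constructs, because their totals may diverge. Infer dependence only if nuclear loss consistently surpasses the general decline.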